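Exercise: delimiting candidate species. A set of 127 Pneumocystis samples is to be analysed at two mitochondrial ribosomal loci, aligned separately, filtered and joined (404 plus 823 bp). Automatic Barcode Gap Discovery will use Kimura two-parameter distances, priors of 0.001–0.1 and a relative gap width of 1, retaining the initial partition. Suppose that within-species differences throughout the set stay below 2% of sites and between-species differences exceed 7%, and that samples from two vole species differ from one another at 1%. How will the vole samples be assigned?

Your joined alignment has 1,227 positions, so the vole samples differ at about 12 sites. That falls within the range of variation inside species, well short of the empty interval between 2% and 7%.

One thing to consider is whether correcting for repeated substitutions could move that gap enough to change the grouping. At these divergences, the Kimura correction is small. Roughly, 1% becomes 1.01%, 2% becomes 2.03% and 7% becomes 7.4%, depending on the proportion of transitions. The vole distance would have to more than double just to leave the within-species range, so the correction cannot plausibly separate them. If anything, it widens the gap slightly.

The range of priors also deserves a look. At the lowest values, the method can mistake small discontinuities within species for boundaries, particularly during recursive splitting. You are keeping the initial partition, however, and a gap of about five percentage points should give a stable result across the intermediate priors. A prior near 0.1 lies beyond that gap and may merge real species or return a single group, but this would not split the vole samples either. Any extra splitting confined to the smallest priors should carry little weight.

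The samples from both vole species will therefore be assigned to the same candidate Pneumocystis species, separate from lineages more than 7% away. Host identity plays no part in the calculation, so at these loci you would report one candidate species found in two vole hosts.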